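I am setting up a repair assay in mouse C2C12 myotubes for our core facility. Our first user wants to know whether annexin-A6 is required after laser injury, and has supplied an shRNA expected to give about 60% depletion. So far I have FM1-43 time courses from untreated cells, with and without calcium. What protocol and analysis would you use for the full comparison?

A few minutes of dye entry often cannot tell you whether a partly depleted myotube has resealed. About half the traces may be unclassifiable, and counting only clear failures can miss cells that die later. Base the comparison on which cells remain after an hour.

1. Grow the cultures on gridded glass and check whether depleted myoblasts fuse. Annexin knockdown can prevent fusion, in which case you should transduce about eight hours after starting differentiation. Treat scrambled controls identically.
2. Measure depletion in myotubes by immunofluorescence, since lysates also contain unfused myoblasts.
3. Photograph each field, write down its grid code, and number both the targets and some neighbors that you will leave unwounded.
4. Wound the targets one after another in 2 mM calcium. Use an area of about one square micrometer and a dose that most controls survive.
5. Image FM1-43 every one to two seconds for a few minutes, expecting controls to level off at around 80 seconds. Set boundaries from your controls with and without calcium. Classify low plateaus as repaired, large continuing rises as unrepaired, and everything else as undetermined.
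6. Rephotograph the fields one hour after wounding and mark every numbered cell attached or missing. Never drop a missing cell, because its absence is the result.
7. Calculate the loss fraction as missing wounded cells divided by all wounded cells. Aim for about 100 cells per condition across five independent experiments, and show the three dye categories too.
8. Confirm any effect with a second shRNA or a rescue.

The evidence for this approach is narrow and findings differ between laboratories, so test it in C2C12. Check that unwounded neighbors persist in both groups, stain remaining cells for viability, and see whether unrepaired traces predict disappearance. Do not use attachment if knockdown weakens adhesion or dead cells stay stuck. It also misses slow but successful repair. If your traces separate cleanly, dye kinetics may be enough.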